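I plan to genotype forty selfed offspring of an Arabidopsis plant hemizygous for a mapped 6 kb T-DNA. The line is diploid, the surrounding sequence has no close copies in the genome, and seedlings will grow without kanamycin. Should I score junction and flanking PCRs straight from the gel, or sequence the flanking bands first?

Best answer: People often worry about silencing of the resistance marker, but you aren't selecting on it.

You would be identifying an allele by band size, which misleads whenever a related molecule can run at the same place. In polyploids, flanking primers that behave perfectly on wild type can switch to another subgenome's copy once both targets are interrupted, so homozygotes look hemizygous. That is why those bands get sequenced from the plants being scored. The switch requires a closely related template, however, and your locus has none.

Score from the gel, with your ordinary wild-type and water controls. A flanking band alone means wild type, both bands mean hemizygous, and a junction band alone means homozygous. With normal segregation, expect about ten homozygotes to keep for seed.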